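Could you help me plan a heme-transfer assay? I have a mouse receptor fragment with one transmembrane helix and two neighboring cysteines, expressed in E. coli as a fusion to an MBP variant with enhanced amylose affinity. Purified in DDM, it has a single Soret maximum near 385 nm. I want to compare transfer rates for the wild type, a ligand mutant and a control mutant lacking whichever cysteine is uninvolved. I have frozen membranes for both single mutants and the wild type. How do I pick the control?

A Soret spectrum arises from heme as it exists after extraction, with whichever ligands survived. DDM can leave heme attached while removing one thiolate, so both your cysteines could be ligands, making neither a valid control. Settle that first.

1. Make fresh Triton X-100 and keep it cold and dark, since its peroxides distort heme spectra.
2. Suspend wild-type membranes in 50 mM Tris, pH 7.4, with 150 mM NaCl. Give half 1% Triton and half 2% DDM, mix for one hour at 4°C, and spin at 40,000 × g for 30 minutes.
3. Load the supernatants onto amylose equilibrated with 0.1% Triton or 0.2% DDM, respectively. Wash in those buffers, then add 10 mM maltose to elute.
4. Scan each against its elution buffer. Measure protein with a detergent-compatible assay, because Triton absorbs at 280 nm.
5. Make the decisive comparison. Maxima near 370 and 450 nm point to two thiolates, whereas one at 370–385 nm fits one thiolate or free hemin. A 450 nm shoulder may signal partial disruption.
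6. If the preparations differ, purify all three constructs together in whichever detergent retains the six-coordinate spectrum. Judge mutants by band shape, since they may keep their heme. Report both detergents.
7. Verify that heme and protein coelute on gel filtration. Add imidazole to a spare aliquot, where bands around 360 and 421 nm support a remaining thiolate opposite a nitrogen donor. Confirm thiolate ligation by electron paramagnetic resonance.

If each mutation abolishes the split band, treat both as ligand mutants and choose a control elsewhere in the fragment. Run the transfer assay in the detergent that preserves the site.

Support for this detergent effect is limited, and its mechanism is unproven, so let your comparison decide. These experiments will not establish native coordination or whether one subunit supplies both ligands.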